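Until enough time has passed, slow and incapable give the same reading. Today's example was enzymes that rupture bacteria. A damaged variant can leave a suspension cloudy long after the normal enzyme has cleared it, then catch up. A brief assay declares it useless, and in any field a cutoff chosen for quick responses could do likewise.

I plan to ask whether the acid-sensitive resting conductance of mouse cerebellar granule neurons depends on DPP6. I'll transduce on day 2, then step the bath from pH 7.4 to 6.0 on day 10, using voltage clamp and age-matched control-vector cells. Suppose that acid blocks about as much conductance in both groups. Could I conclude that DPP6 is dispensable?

I'd be drawing a permanent negative from one early time point, where a delayed effect would be easy to miss. My hairpin stands where the sluggish enzyme does, and day 10 is my brief assay. I could dismiss a real dependence on DPP6.

These neurons are still changing electrically at days 8–10. Knockdown affects resting conductance much more once they stabilise at about two weeks, probably because they have matured, although the hairpin has also had longer. My matched controls can't expose an effect that hasn't formed.

So I'll move the pH test to days 14–18, first checking that controls fire repetitively and that their resting potential and input resistance have stopped drifting. If the conductance depends on DPP6, an effective knockdown should then remove the response to acid.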